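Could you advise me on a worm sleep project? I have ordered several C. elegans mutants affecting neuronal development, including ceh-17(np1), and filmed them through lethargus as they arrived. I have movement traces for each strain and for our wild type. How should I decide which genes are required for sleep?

The usual approach is to compare total quiescence with wild type and dismiss genes whose mutants look normal. That tests the entire background, so a suppressor can conceal a deficit at any sample size. Stock-center ceh-17(np1) carries fln-2(ot611) and has roughly normal totals, yet sleeps less once outcrossed.

Genotype fln-2 in every strain, including controls and mating males. Backcross to verified wild type, confirming that each target mutation remains and ot611 is absent. Then record wild type, original stocks and outcrossed lines together, comparing the fraction of quiescent frames in ten-minute windows.

Also regress sleep bout duration on preceding motion bout duration, testing the interaction with genotype and accounting for repeated bouts within animals. Longer activity normally brings longer sleep. This is impaired in ceh-17 mutants in either background, so try it on your present traces.

A deficit that emerges after outcrossing suggests a modifier, although fln-2 remains a candidate until reintroduced alone. Do not assume your other mutants are masked. Normal results in verified, matched backgrounds are informative.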